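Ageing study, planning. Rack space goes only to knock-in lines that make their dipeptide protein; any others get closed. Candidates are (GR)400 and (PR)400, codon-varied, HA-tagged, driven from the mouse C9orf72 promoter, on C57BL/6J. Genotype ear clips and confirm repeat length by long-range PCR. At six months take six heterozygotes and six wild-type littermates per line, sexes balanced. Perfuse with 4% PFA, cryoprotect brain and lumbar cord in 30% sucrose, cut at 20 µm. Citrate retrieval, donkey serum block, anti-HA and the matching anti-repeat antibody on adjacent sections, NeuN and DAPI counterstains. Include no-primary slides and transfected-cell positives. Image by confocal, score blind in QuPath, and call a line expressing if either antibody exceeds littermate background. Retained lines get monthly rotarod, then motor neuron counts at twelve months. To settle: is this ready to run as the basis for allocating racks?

Closing a line is hard to undo, so I want to know how this screen could be wrong in each direction. A false positive seems fairly unlikely. Repeat antibodies can bind endogenous arginine-rich proteins, but wild-type littermates reveal that background, along with autofluorescence. Repeat contraction is addressed by codon variation and long-range PCR. Six months should also be long enough for this promoter to have produced protein.

A false negative is harder to dismiss. These heterozygotes carry one copy driven by a modest endogenous promoter, so the protein may be scarce and diffuse, without the bright inclusions that make dipeptides easy to see. Poly(GR) and poly(PR) also bind RNA and protein partners tightly, and formaldehyde crosslinking could bury their epitopes within those complexes. Citrate retrieval may help, but it does not guarantee access. An expressing line could therefore look just like its littermates.

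Would accepting either antibody rescue that? It helps if one reagent is poor, but both are being used on the same fixed tissue with the same low abundance, so they can fail together. The transfected cells don't settle it either, because they probably express far more protein and show only that the antibodies work on an easy target. Transcript measurements would not prove translation. Since every sampled animal is perfused with PFA, there would also be no unfixed tissue with which to check a blank result.

I think the risk of discarding an expressing line is substantial, though I can't predict that staining will fail. I would make one change before using this to allocate racks: require a negative biochemical test before any closure. Perfuse with saline, snap-freeze one hemisphere and a piece of cord, and fix the remainder. Run sensitive poly(GR) and poly(PR) immunoassays on strongly solubilised lysates, with wild-type lysate and spiked standards establishing the detection limit. Keep any line that is positive by either method, and continue breeding until both results are in.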